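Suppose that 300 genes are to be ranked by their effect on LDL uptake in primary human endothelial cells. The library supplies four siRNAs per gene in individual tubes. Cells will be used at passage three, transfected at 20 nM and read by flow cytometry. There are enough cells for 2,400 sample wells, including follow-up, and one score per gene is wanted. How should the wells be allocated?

Several imperfect probes address each target, material is scarce, and only their joint verdict is required. In such cases the combining can sometimes be done before measurement. This probably works because the probes reinforce one another on the target, while each one's stray activity is present at reduced strength.

The probes here are siRNAs, which also silence unintended transcripts according to their sequence. Testing all 1,200 separately in duplicate would exhaust the cells. False leads would remain near the top, with nothing left to challenge them.

A four-siRNA pool can give as reproducible a ranking for a quarter of the wells. That experience comes from HeLa cells and is not shared by every laboratory, so it needs testing in endothelium. Run a subset of genes in both formats with equal replication, and correlate each with a reference averaged from another vendor's siRNAs. Expect low correlations, and bootstrap over genes to judge the gap.

If singles show no clear advantage, screen pools containing 5 nM of each sequence in independent duplicates, using 600 wells. Give what remains to additional sequences against the best candidates.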